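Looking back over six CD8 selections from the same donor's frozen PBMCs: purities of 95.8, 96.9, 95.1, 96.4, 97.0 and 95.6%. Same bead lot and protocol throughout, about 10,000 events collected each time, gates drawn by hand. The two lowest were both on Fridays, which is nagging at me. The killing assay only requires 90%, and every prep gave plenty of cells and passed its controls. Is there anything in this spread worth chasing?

No, there's nothing here worth chasing. You're averaging 96.1% with a standard deviation of about 0.8 points, and your worst prep clears the requirement by five.

- Counting 10,000 events contributes about 0.2 points of standard deviation, and hand gating plus ordinary thaw and handling differences easily cover the rest.
- With only six runs, the two lowest can readily share a weekday by chance, especially when you spot the pattern afterwards.

Keep the protocol as it is, Fridays included. A saved gating template would make future runs easier to compare, and I'd only look again if purity fell below about 93% or drifted steadily downwards.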